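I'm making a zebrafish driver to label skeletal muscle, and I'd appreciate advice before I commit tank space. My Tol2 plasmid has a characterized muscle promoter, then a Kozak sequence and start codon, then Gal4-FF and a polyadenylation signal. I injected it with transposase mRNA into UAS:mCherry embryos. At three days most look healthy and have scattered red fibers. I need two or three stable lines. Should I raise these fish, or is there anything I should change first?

Go ahead and raise them. The design in which I would question Gal4-FF is a gene trap whose Gal4 lacks a start codon and must be made as a fusion to a trapped protein. It can then be too weak to reveal insertions, so I would default to Gal4-VP16 and compare the two in embryos. Your construct has a promoter and start codon of its own and makes unfused Gal4-FF, which works well. Switching would add cloning time and a risk of toxicity from strong expression.

Choose normally shaped larvae with plenty of red fibers, and rear a few dozen. Patchy labeling is expected in injected fish. When they mature, cross each to your UAS:mCherry stock and inspect about a hundred offspring, since only part of the germline may carry the transgene.

Keep positive families from several independent founders, because the insertion site can alter expression. Select those with clean muscle labeling, and outcross until about half the offspring inherit the driver, as expected for a single insertion.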